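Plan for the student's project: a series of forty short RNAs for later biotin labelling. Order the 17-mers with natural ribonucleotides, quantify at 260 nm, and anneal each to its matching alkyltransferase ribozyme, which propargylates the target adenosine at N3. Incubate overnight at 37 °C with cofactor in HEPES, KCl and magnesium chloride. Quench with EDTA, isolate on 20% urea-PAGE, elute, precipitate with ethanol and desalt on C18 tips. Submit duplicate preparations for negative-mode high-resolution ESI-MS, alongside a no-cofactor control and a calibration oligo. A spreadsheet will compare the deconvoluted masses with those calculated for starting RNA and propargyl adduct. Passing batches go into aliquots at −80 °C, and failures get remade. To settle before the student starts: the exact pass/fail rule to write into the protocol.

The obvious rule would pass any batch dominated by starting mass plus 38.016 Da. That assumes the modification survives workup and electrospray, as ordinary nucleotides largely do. Does an N3-alkylated adenine survive the urea gel that precedes every measurement here? Alkylation there exposes C2 to water, so ring opening, to +56 Da, is plausible. Reasoning gets no further. Limited experimental evidence on N3-propargyl RNA indicates that the opened ring also sheds its formyl group during gel purification, ending at +28 Da and remaining clickable.

With the spreadsheet unchanged, the student would probably find no +38 peak, and an unexplained one 10 Da lighter in both duplicates. It could easily be read as dimethylation, formylation or a damaged alkyne. Good batches would be discarded, and each remake would fail identically.

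I would write that a batch passes when both duplicates are dominated by starting mass plus 28.03 Da, within 10 ppm and absent without cofactor, counting residual +38.02 and +56.03 as product. Click an aliquot of the first batch with biotin azide, since a gel shift would confirm the alkyne survived.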